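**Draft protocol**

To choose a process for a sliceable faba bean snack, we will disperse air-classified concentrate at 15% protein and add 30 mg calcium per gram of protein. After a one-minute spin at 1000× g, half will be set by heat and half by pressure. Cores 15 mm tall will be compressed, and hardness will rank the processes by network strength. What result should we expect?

**Comments**

The ranking uses a score that can be earned in more than one way. A contender favoured on the incidental route then gets credit for the intended one. Software for predicting protein partners can top a ranking by listing proteins that bind themselves, an easier guess, while finding almost no new partners.

Here a gel can score well just by having fewer holes. Expect that to favour pressure, so you could reject a sound heat-set network whose real trouble is air. Calcium can turn this suspension into a weak gel that a brief spin won't clear. Heating then merges the bubbles and pressure shrinks them, which probably accounts for some softness after heating. Before ranking the networks:

1. Test the unset suspension. A loss tangent below one warns that it may hold air.
2. Measure each set gel's storage modulus at 1 rad/s, within the linear range, on a roughened plate.
3. Photograph cut cross-sections from both processes.
4. If the heated gels are softer and more porous but have a similar modulus, report probable defects and withhold the claim of a weaker network.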